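Hydroxyurea is meant to pause stem-cell division in juvenile liver flukes, so that stem-cell genes reveal themselves by falling and rebounding. After prolonged high doses, however, dividing cells remain scarce days after washout, possibly because they have died. Genuine genes then fail the test.

Streptozotocin is meant to remove only insulin-producing cells from cultured mouse pancreatic islets. Slightly above its selective dose, it kills almost every cell, by an unknown route, so total death misrepresents its specific action.

In both, excess exposure makes a supposedly precise tool do more than was intended.

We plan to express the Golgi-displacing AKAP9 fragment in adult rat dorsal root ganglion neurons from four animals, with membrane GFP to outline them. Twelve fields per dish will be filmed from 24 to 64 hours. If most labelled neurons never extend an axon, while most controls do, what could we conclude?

This design also relies on lengthy exposure and reads a loss as specific. The fragment stands where the drugs did, and the missing axon where the missing rebound did. Dying neurons would swell the failure count, so the result could not establish that initiation needs AKAP9.

The fragment reduces viability too much for long recordings, and no gentler dose is established. Use CRISPR knockout, which lowers AKAP9 by 48 hours and blocks initiation through 64.

1. Reserve the fragment for staining at 24 hours or brief movies near 36.
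2. For long movies, nucleofect BFP-marked Cas9 targeting AKAP9 before plating, with a non-targeting control in parallel.
3. Confirm depletion by staining at 48 hours.
4. Check that survival matches controls, and calculate initiation per animal among viable, initially axonless neurons.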